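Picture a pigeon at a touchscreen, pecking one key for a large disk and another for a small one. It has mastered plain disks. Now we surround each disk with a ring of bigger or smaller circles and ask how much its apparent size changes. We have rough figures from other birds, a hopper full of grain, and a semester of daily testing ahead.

Which peck gets fed? Feed by actual diameter, and you teach the bird to correct for its illusion. Toss a coin for doubtful disks, and correcting still pays, because mistakes on the others run mostly one way.

So we feed according to estimated appearance. Keep plain disks mixed in, and fit everything together: Pr(large) = λ + (1 − 2λ)Φ((x − P_c − D)/S_c). Read x as diameter minus the trained cutoff, Φ as the cumulative normal, λ as lapses, and S_c as noise. P_c is each ring's perceptual shift, zero for plain disks. D is a shared key preference.

Start from informative priors, borrowed from those other birds and revised nightly. After every condition has appeared, update with each peck. Feed "large" above P_c's posterior mean and "small" below. Leave D out, because favoring a key should cost grain.

We're trusting that plain disks look unbiased, that D is shared, and that we learn faster than the pigeon. Direct evidence is sparse, so try simulated birds with known illusions first.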